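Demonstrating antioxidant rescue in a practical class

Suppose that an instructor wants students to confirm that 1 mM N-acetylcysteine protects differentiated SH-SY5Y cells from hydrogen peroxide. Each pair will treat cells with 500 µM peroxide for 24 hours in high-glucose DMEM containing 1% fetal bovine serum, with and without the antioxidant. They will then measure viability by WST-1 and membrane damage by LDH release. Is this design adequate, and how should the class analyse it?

Run the exercise in DMEM as designed. N-acetylcysteine protects differentiated SH-SY5Y cells against peroxide in this medium, and confirming that effect is the whole purpose of the class.

The choice of medium becomes a problem when such an assay is used to eliminate candidates. In the same cells, carnosic acid gives a negative result in DMEM with 1% serum but a clear positive in Neurobasal with B27 supplement, where an equal peroxide dose is about twice as damaging to viability. A compound that fails in DMEM should therefore be examined in both media, at comparable injury, before rejection. The students are rejecting nothing, and their only compound works in both.

Each pair should prepare wells with vehicle, antioxidant alone, peroxide alone and the combination, along with the customary cell-free blanks. After blank subtraction, percent protection equals 100 × (combination − peroxide alone)/(vehicle − peroxide alone). The expression also serves for LDH, because both differences change sign. Have students report both values with the treatment conditions, and prepare only DMEM for the session.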